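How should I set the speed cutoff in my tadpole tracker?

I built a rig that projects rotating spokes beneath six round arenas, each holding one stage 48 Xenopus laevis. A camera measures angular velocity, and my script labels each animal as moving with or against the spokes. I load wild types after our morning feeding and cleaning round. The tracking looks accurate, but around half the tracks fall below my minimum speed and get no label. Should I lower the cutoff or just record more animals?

Leave the cutoff alone for now and take the tadpoles off food for about 24 hours before recording. You are loading them just after a meal, when they often hang in one place. A camera needs a swimming animal to measure direction just as a human observer does.

Lowering the cutoff would assign directions to drift and tracking jitter. Discarding slow tracks costs you half your sample, and calling them failures understates vision, because:

Overall following = proportion with a scorable direction × proportion of those moving with the spokes.

With half your tracks unlabeled, even flawless followers could only give you 50%. I would run it this way.

1. Let the last meal finish a full day before the session, then transfer every group to clean medium. These are filter feeders, and they keep eating whatever remains suspended.
2. Give nothing further, including on the morning round, and keep food out of the arenas. Stagger the transfers if recording takes all day.
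3. Turn the spokes at about swimming speed. Roughly 18 degrees per second suits a 15 cm dish, so check the match for your arena size.
4. Score after 15 minutes as clockwise, counterclockwise or other, with a separate flag for immobility. Reverse for another 15 minutes, score again, and average the two following fractions.
5. Report the scorable proportion too, and feed the animals as soon as they come off the rig.

This advice rests on bench experience, so I cannot say how many tracks you will recover or whether 24 hours is ideal. It comes from animals kept at 16°C, and warmer ones may get hungry sooner. Try one batch first, checking that most swim and all look healthy.

If you later use the rig for color and shock training, feed directly beforehand and leave food in the arenas. Hungry tadpoles learn that task poorly.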